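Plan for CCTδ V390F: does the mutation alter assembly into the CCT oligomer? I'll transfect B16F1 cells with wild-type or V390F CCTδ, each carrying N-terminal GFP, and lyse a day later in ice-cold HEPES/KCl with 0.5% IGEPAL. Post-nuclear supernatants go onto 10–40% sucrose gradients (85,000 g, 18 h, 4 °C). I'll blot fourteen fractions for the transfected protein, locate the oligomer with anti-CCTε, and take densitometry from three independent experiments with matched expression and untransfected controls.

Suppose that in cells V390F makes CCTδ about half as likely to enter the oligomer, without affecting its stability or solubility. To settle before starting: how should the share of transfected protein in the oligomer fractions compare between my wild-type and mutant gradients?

The shares will probably look alike, with both close to zero, so I should not expect to see the twofold difference with these constructs.

The reason is the position of the GFP. Both termini of a CCT subunit lie in the equatorial domain and point into the interior of the barrel, near the contacts that hold the rings together. An N-terminal fusion puts a folded 27 kDa domain in that crowded space, where it is likely to obstruct assembly. The fusion must also compete with endogenous, untagged CCTδ for a limited supply of the other seven subunits.

Does it help that both constructs carry the same tag? It would if the tag only reduced incorporation modestly. If it largely excludes the wild type, though, V390F can only halve a signal that is already near background. Both fusions, at roughly 85 kDa, should stay in the light fractions, while anti-CCTε shows a normal endogenous oligomer of nearly 1 MDa much further down. Matching profiles could then be misread as evidence that the mutation has no effect on assembly.

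I'll first run one wild-type gradient and blot with anti-CCTδ, which will distinguish the fusion from the endogenous subunit by size. For the real comparison, I'll use a small epitope in an exposed apical-domain loop, confirm that this wild type co-sediments with CCTε, and keep expression low. The mutant's oligomer share should then be roughly half that of wild type.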